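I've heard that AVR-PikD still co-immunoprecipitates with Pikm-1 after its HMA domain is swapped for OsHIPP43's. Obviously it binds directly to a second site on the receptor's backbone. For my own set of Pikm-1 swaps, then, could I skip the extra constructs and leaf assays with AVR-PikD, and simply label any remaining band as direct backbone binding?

I'm assuming too much. AVR-PikD does come down with Pikm-1 lacking its integrated domain, but that doesn't establish a direct or specific contact, and my replacement domains might contribute as well. The band alone can't tell me whether recognition survives.

I'll include the domain-deleted receptor and an unrelated tagged bait in my first co-IP, at matched inputs. I'll also score cell death with the helper, checking that AVR-PikD activates the wild type. I'll call a chimera switched when the new effector activates it while AVR-PikD and no-effector patches stay healthy.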